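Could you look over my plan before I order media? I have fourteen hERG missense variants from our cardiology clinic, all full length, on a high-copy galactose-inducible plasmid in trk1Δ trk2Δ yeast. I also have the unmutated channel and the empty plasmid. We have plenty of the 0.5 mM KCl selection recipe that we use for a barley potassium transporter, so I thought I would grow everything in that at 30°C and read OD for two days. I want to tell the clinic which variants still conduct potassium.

Change the potassium first. At 0.5 mM, expect even healthy hERG to fail, making all fourteen variants look dead. Full-length hERG needs about 5–10 mM KCl for rescue. The likely, though untested, reason is that it opens on depolarisation and stays mostly shut at the yeast membrane potential of around −200 mV. It lowers the potassium requirement only modestly, so you must select just below the level where empty-vector cells start growing.

1. Prepare your actual inducing medium with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Buffer it to pH 6.0 without potassium. Ammonium, pH and stray potassium can all move the threshold.
2. Pregrow the unmutated and empty-vector strains with 100 mM KCl, wash them thoroughly, and inoculate the series at OD 0.05.
3. Read for four to five days at room temperature. Use 30°C only once you have verified rescue there.
4. Take each growth rate as the slope of ln(blank-corrected OD) against time, and subtract the empty-vector rate from the hERG rate.
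5. Pick the concentration with the largest reproducible difference at which empty vector remains nearly flat. If you must order one medium today, make it 7.5 mM.
6. Score the variants there against both controls, and add a known inactive allele. Grow every strain at 100 mM too, where poor growth points to toxicity or an unhealthy culture.

If both controls grow at 100 mM but neither grows under selection, add potassium. If both grow under selection, use less.

Results differ between labs, and the window rests on codon-optimised, high-copy hERG in one background, so let your titration decide. The assay's ability to separate patient variants is also unestablished, so see how your inactive allele behaves before reporting to the clinic.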